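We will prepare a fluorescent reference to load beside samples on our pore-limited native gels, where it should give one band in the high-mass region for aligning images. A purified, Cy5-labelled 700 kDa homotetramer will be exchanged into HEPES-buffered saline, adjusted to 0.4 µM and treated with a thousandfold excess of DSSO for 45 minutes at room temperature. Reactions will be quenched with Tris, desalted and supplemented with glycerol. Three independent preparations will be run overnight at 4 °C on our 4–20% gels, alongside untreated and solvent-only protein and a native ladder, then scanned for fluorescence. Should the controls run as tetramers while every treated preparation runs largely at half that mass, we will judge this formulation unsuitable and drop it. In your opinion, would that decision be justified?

The comparison depends on whether treated and untreated protein report their size in the same way. DSSO removes positive charges from lysines, so a modified tetramer could move faster without having come apart. That would matter considerably on a short native run. On an overnight gradient run approaching the pore limit, however, position depends mainly on size, and extra charge mostly gets the protein to that position sooner. Some shift from charge or compaction remains possible, but an apparent halving would be a lot to attribute to either.

The handling could also cause dissociation, since 0.4 µM is fairly dilute and DSSO brings organic solvent with it. Your untreated and solvent-only lanes address this, because they would have remained tetrameric on the same gels. HEPES does not compete for the reagent, and Tris arrives only at the quench. Cy5 is present in all three conditions, and uneven brightness would not move a band. Native ladders give only approximate masses, but your own tetramer provides the more relevant comparison.

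It is tempting to argue that a crosslinker cannot make a complex smaller, so the result must be an artefact. Yet roughly 0.4 mM DSSO can modify many lysines without bridging the subunits, potentially weakening an interface and leaving dimers. The gel alone would not prove that explanation, and mass photometry could help distinguish it from unusual migration. Your decision does not depend on the distinction, though. You need a single band in the intended region of these particular gels, and a preparation running largely at half the expected mass misses that target whatever its true structure.

I am fairly confident that dropping this formulation would be justified, and I would go ahead as planned. With that result in three independent preparations and intact controls, the risk of discarding a suitable reference is low, because you would have tested it under the very conditions in which it has to work.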